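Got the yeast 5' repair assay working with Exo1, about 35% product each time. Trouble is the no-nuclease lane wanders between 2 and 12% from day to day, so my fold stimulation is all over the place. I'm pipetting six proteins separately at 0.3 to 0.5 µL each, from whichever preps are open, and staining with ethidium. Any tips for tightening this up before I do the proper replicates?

Make one master mix from a fixed set of preps. Your background is most likely Pol δ displacing the nicked strand and copying through the mismatch without Exo1. That is sensitive to polymerase dose, salt and the ratio of Msh2-Msh6 to PCNA, while your steady 35% may be a plateau that hides the same variation.

I'd tighten things in this order:

- Mix everything except Exo1 for all tubes, with 10 to 15% extra, then split it and add Exo1 or its storage buffer. Keep transfers at 2 µL or more, since 0.3 µL of a glycerol stock can easily be off by a third. Make any dilutions fresh in buffer with 0.1 mg/mL BSA.
- Reserve one prep of each protein in single-use aliquots, because preps differ in activity, salt and trace nuclease.
- Check your molar ratio of Msh2-Msh6 to PCNA trimer. Msh2-Msh6 suppresses displacement through its interaction with PCNA, so a small error in either can move this lane. A slight excess of Msh2-Msh6 can nearly empty it, so titrate around 1.3 to 1 and confirm that repair with Exo1 holds.
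- If you still need to, try Pol δ at your usual level, a half and a quarter, with and without Exo1, and take the lowest that preserves full repair. If background stays high, raise the salt in 25 mM steps, counting what the proteins bring in.
- Post-stain with SYBR Gold and avoid saturated bands, since 2% product is near the limit of what ethidium measures well.

To find the source quickly, run three no-Exo1 reactions from one mix alongside three assembled the old way, and load one sample twice. Scatter only in the old set points to pipetting, while disagreement between the duplicate loadings points to the gel. If both sets are tight, suspect the preps and swap them one at a time, starting with Pol δ, Msh2-Msh6 and PCNA. Include a substrate-only digest to see how much signal comes from the DNA itself.

For the proper replicates, report percent repair with the same-day background (Msh2-Msh6 present, no Exo1) subtracted, and show both raw values. Fold stimulation will always be jumpy with a small denominator: your current numbers give anything from 3-fold to 18-fold, but a difference of 23 to 33 points. If 35% does prove to be a plateau, shorten the incubation before comparing activities.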